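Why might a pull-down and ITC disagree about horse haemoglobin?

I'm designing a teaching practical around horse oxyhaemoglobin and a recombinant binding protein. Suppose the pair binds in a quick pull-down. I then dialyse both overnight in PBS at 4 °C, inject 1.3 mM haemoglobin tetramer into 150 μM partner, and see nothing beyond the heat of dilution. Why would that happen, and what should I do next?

The overnight dialysis is the first thing to check. Human oxyhaemoglobin and one version of the receptor HpuA, at concentrations like yours, can lose their interaction when both are dialysed overnight with no reductant. Keeping them at 4 °C does not prevent it. That is the pair for which the effect is established, so you would need to test yours.

Nobody has determined which protein stops working. Concentrated haemoglobin might suffer oxidative damage, or the partner's free cysteines might oxidise, but neither explanation has been tested. Start again with fresh samples of both, because replacing or diluting the haemoglobin cannot rescue a damaged partner.

1. Prepare haemoglobin at 1.3 mM tetramer and partner at 130–200 μM, and split each in two.
2. Dialyse one pair overnight at 4 °C against excess PBS with 1 mM β-mercaptoethanol. This is the condition that practical experience favours, although no direct comparison is on record. Dialyse the other pair against plain PBS in a separate vessel.
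3. Titrate haemoglobin into partner at 25 °C, using identical settings for the two pairs.
4. For each, subtract a titration of haemoglobin into its own dialysate. Tetramers come apart as they are diluted, and that produces a heat signal.

If binding is clearly better with reductant, keep it in the protocol and redo any negatives obtained without it. That outcome shows that the additive helps, without telling you which protein needed it. If the plain pair binds equally well or better, stay with PBS. If both traces are flat, the question remains open, so examine undialysed material by pull-down or NMR, which can reveal binding that calorimetry misses.

Before starting, check whether your partner depends on disulphide bonds that a reductant could break. If it does, gel-filter both proteins into PBS and immediately titrate 600–800 μM partner into 20–40 μM haemoglobin, with a partner-into-buffer blank. Otherwise, set up the two dialyses.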